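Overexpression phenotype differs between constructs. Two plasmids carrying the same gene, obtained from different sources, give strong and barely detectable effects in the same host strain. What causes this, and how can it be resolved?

The likeliest cause is different expression levels, from the promoter, copy number or translation start context. Next come differences in the protein itself, such as an interfering tag, another isoform or a mutation. A tag or vector-encoded tail can also occasionally create an effect, so the strong plasmid could be the misleading one. If the gene is toxic, the weak plasmid may have acquired an inactivating change during propagation.

Sequence both whole plasmids first, translate each reading frame to its first stop, and confirm that each promoter suits your host and induction conditions. Then compare several fresh transformants or transfections by western blot, each beside its own empty vector. Less protein points to expression or stability, while equal amounts point to the tag or sequence.

If it remains unclear, put both coding sequences, untagged, into one inducible backbone and titrate. Include a frameshifted version of the strong construct, since its effect could come from something else on that plasmid.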